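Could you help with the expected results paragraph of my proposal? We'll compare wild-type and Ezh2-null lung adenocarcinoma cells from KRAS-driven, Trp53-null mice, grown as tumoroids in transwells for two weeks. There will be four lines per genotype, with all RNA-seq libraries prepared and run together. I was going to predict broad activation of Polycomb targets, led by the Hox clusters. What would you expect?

Reviewers commonly ask about batch effects, but processing everything together answers that.

Your prediction, however, is imported from another growth setting. Cells deprived of the same silencing enzyme can switch on quite different genes depending on how they live, probably because repression is only partly dismantled. By promising a monolayer result from tumoroids, you would overstate the activation, and make a successful knockout read as a failure.

In your model, Hox derepression occurs in monolayers and is absent from tumoroids and tumors. Null tumoroids preserve H3K27me3 at Hox and other master-regulator promoters, which likely keeps the Hox genes off.

I would write: "We expect Hox clusters to be unexpressed in both genotypes, and lung-lineage genes that lose H3K27me3, including Foxp2, to increase." Then commit to verifying deletion by EZH2 protein and global H3K27me3, checking absolute Hox counts before filtering, and mapping the mark in the tumoroids themselves.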